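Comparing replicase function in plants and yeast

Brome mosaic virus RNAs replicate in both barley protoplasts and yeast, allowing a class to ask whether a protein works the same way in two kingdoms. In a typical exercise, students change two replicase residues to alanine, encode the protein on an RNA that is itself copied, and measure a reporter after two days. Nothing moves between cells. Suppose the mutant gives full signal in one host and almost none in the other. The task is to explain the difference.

Most people first repeat the assay and then list candidate host factors. Yet repeats can agree because the same selection recurs. Copying errors occasionally restore wildtype sequence, which can outgrow the mutant and supply the signal. A requirement common to both hosts then appears to belong to one.

Begin by identifying the RNA that accumulated. Retain the starting transcript and extract RNA at several times, from a few hours onward. Treat with DNase, amplify the mutated region by RT-PCR alongside a reaction lacking reverse transcriptase, and examine the chromatograms. For each substituted base, calculate:

Wildtype fraction = wildtype peak height / sum of peak heights.

Use samples containing clearly more RNA than a polymerase-dead control, because residual input masks change. Minorities under about 10 to 20 percent may escape detection.

An increasing fraction shows that the substitutions are costly even in the bright host. Disregard those readings as fitness measures, and repeat with a newly verified clone to address contamination. Tolerance requires unchanged sequence throughout and normal early accumulation. Evidence for such takeover is limited and comes from animal cells, so let your own traces decide.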